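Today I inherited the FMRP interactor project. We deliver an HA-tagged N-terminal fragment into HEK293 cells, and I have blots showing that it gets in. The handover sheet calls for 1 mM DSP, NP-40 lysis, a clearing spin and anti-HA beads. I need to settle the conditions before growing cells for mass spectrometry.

An IP sees only what stays in the supernatant. Millimolar DSP will likely pellet most of this fragment, probably by linking its RNA-protein assemblies together, and a few halvings could still overshoot. I will aim 100-fold lower, near 10 µM for 30 minutes at room temperature, and bracket that with 0.5–100 µM and an untreated dish. From reducing blots of equal cell equivalents, I will pick the highest dose before the pellet-to-soluble ratio rises for either the fragment or endogenous FMRP. Whether so little DSP helps is unproven, so I will compare partner recovery without it.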